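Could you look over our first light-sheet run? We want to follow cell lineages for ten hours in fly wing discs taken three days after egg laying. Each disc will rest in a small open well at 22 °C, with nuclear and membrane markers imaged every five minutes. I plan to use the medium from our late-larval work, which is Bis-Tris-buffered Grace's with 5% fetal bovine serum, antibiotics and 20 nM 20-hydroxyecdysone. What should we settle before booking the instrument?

Add adenosine deaminase to that medium at 8.3 ng/ml, starting at dissection. For 10 ml, use 8.3 µl of a freshly made 10 µg/ml dilution.

Your recipe suits older discs, but three-day discs may gradually stop growing in it while still looking fine. You would then record too few divisions, however gentle the illumination. Adenosine outside cells can suppress proliferation in flies, and an isolated disc loses access to the deaminases circulating in the larva. Changing microscopes does nothing about that.

Support for the supplement is largely practical experience, and the best dose is unsettled, so run a pilot.

1. Divide sibling discs between enzyme and vehicle, keeping some from each group out of the light.
2. Count mitoses in the final hours and plot hourly volume growth as ln(V₂/V₁)/(t₂ − t₁).
3. Note the enzyme's specific activity and your serum lot, and titrate if needed.

Should both groups stall, look next at oxygen in the wells, any squeezing of the tissue, and insulin signalling. Skip methoprene for now, as it reportedly brings no benefit here.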